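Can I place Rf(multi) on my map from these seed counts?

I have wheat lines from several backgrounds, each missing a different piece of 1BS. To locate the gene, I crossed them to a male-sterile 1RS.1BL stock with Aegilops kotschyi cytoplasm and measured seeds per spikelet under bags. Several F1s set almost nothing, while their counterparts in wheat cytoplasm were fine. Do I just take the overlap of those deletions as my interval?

Backcross them before drawing the interval. You are assuming that every barren F1 has lost the gene, but a line that retains it can also give a barren F1. One such line could put your interval in the wrong place. The wheat-cytoplasm counterparts will not expose it, because they set seed with or without Rf(multi).

Cross each barren F1, as female, to the 1RS.1BL maintainer. Find the offspring carrying your deletion chromosome opposite 1RS.1BL, using banding or markers that the chromosome retains. Allow spare seed, since deletions may transmit at less than the usual half. Bag the heads and score individual plants alongside the sterile stock, wheat-cytoplasm controls and a known restorer in one dose.

If carriers climb to that restorer's level, around two seeds per spikelet, the gene is still there. If it has really been deleted, sterility should persist. Confirm that through more backcrosses and with another tester, then map from the confirmed lines.

Recovery at unchanged dose is known from only a few accessions, so I cannot predict how many of yours will show it.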